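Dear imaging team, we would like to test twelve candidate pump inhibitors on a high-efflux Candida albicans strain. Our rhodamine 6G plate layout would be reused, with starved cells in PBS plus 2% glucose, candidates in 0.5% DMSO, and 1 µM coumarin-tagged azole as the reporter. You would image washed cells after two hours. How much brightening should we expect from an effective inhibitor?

Dear colleagues, your test depends on restoring a signal, under conditions chosen for a different reporter. Blocking removal reveals a compound only where the cells would otherwise accumulate it. If they wouldn't, an excellent blocker and a useless one give the same blank image.

We would expect little or no brightening from pump inhibition in these wells. The azole leaves even susceptible C. albicans dark in PBS, with or without glucose, so you could discard all twelve compounds without having tested them fairly. The probable reason is that visible accumulation requires growing cells.

Please keep the buffer format for rhodamine, and move the azole wells to rich medium. Grow a 1:50 dilution of overnight culture in YPAD for two hours at 30 °C with shaking. Add candidates and 1 µM probe directly, start with a two-hour incubation, and use PBS just to wash and mount. Include a susceptible strain, which should be bright, and your high-efflux strain with solvent alone, which should be dark.

Please also avoid extending the incubation to coax out weak hits. This reporter has antifungal activity and can eventually drive up its own uptake, probably by making membranes leaky, which would exaggerate an inhibitor's effect. Send us a pilot time course, ideally including a less potent enantiomer, and we will choose a reading time before their signals part.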